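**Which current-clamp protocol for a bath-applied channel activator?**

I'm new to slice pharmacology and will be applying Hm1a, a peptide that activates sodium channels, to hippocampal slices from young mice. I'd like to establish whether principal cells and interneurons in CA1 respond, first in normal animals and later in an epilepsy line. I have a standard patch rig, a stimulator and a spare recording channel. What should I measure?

Most people would start by counting spikes during long current steps. With Hm1a in this tissue, that can make responsive neurons look indifferent.

Use a borderline synaptic input. Keep the cell at −60 mV (within ±50 pA of holding current), skip the blockers, and find the Schaffer collateral intensity that yields about five spikes per ten shocks at 1 Hz. Apply 50 nM peptide and retest at exactly that intensity. Success becomes more frequent in oriens interneurons and wild-type pyramidal cells.

Also take threshold, the voltage at 10 mV/ms, from 10 ms rheobase pulses. This matters if your line is Scn1a A1783V, whose pyramidal cells show the threshold drop but no detectable synaptic gain.

The best bet for the extra spikes is that lower threshold. As for why shocks outperform steps, they might recruit amplification in dendrites, or they might just catch the cell on the verge of firing. Use your spare channel for the fiber volley and field EPSP, since the latter can grow and stronger input could contribute.

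Ten trials cannot classify one neuron, so base your answer on group changes in both measures against time-matched vehicle.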